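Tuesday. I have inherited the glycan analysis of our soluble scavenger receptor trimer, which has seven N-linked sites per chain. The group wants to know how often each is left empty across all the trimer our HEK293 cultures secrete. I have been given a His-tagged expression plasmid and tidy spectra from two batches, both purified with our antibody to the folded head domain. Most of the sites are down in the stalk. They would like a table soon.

A table from these spectra could understate vacancy by 20 percentage points or more. The antibody chooses whole molecules, so I can't assume the stalk sites escape its selection.

I'll grow two fresh batches and take half of each through nickel capture, size exclusion and a native gel check. Those trimers will supply my table, with vacancy calculated as unglycosylated signal over glycosylated plus unglycosylated signal. Evidence for this effect is sparse, so I'll antibody-purify the remaining halves, analyze them identically and weigh each site's difference against batch variation.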